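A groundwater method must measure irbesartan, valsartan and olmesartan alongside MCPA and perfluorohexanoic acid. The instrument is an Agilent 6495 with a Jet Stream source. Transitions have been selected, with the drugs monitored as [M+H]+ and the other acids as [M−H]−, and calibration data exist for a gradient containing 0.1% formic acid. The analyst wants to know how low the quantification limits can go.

Within the linear range, peak area equals the amount injected times a response factor. That factor includes ionization efficiency, which depends jointly on compound, eluent and source. At equal amounts injected, the amount cancels, leaving the effect of the eluent:

Gain = mean area with the new additive / mean area with formic acid.

Solution chemistry suggests that acid should maximize [M+H]+, but the detector counts gas-phase ions, whose yield pH alone cannot predict. On a Jet Stream source, 1 mM ammonium fluoride can give most sartans a gain near ten, where one might assume two or three. Phenoxy herbicides and perfluorinated acids in negative mode move by only 20–40%. It follows that the sartans should determine the additive.

Start with fluoride, and measure each gain, since the mechanism is unconfirmed and the evidence is narrow. The ratio requires linearity, so use replicate 2 µL injections at 5 ng/mL. Flush between additives and allow for retention shifts. Finally, because noise can also rise, take the quantification limit as the concentration where the weaker transition has a signal-to-noise ratio of 10.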